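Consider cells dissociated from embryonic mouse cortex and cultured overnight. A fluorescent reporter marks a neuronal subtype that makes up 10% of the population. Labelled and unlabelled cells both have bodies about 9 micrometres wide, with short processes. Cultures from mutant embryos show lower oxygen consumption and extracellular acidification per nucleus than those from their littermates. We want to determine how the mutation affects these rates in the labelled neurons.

Begin with what the instrument adds together. For either readout, the background-corrected rate is R = N × [f × a + (1 − f) × b], where N is the cell count, f is the labelled fraction, and a and b are the rates per labelled and unlabelled cell.

Writing k = a / b, the labelled share becomes S = f × k / (f × k + 1 − f).

Cell counts mislead when k is large. If activity roughly follows volume, a cell four times wider has k near 64, and a 10% minority supplies almost 90% of the signal. Size is the probable reason that neurons can dominate both readouts in overnight adult rat dorsal root ganglion cultures. There, it is worth washing the neurons out of sister wells and assaying what remains before deciding to purify.

Here, both populations are 9 micrometres wide. Size gives no reason to put k far from 1, so S should be near 0.1. Even twice the activity per cell would raise it only to about 0.18. The ordinary reading is therefore sound: the unlabelled majority probably supplies most of the signal, and a fall in R says little about a.

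To obtain a, bring f close to 1, so that the first equation reduces to a ≈ R / N.

1. Dissociate mutant and littermate tissue in parallel.
2. Sort live, reporter-positive cells using identical settings, and check purity and viability.
3. Seed equal numbers on the same coated assay plate, reserving cell-free wells for background.
4. Culture overnight and record both rates with identical injections.
5. Subtract background, count nuclei in the measured area, and divide each rate by that count.
6. Compare genotypes across independent preparations, treating wells as technical replicates.

The resulting rates describe the labelled neurons in isolation, while the original recordings describe the cortical mixture.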